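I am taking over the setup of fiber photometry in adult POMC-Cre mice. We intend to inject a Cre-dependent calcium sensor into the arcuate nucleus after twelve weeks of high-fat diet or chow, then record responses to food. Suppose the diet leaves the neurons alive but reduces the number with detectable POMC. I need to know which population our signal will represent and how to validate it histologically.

My first instinct is that only POMC-positive cells will contribute, but the sensor depends on Cre. After prenatal valproate or poly(I:C), young prefrontal neurons can contain Cre without their driver's marker, and a virus can label them. My own hunch is that the enzyme simply stays around after the gene quiets down. I wouldn't bet either way on an adult hypothalamus after months of diet.

So I need about three mice from each diet at week twelve, before ordering implants. I'll stain one set of sections for Cre and POMC protein, and another for Cre protein and Pomc RNA. Equal Cre totals with proportionally more POMC-negative cells in obese mice would mean the affected neurons can contribute. A parallel fall would make me try injecting before the diet starts.

If Cre persists, I'll pilot the sensor and check leak in Cre-negative mice. Given good expression, I'll record as scheduled, describe the signal as coming from Cre-containing neurons, and count every sensor-positive cell afterward, ascribing to diet only the POMC-negative share above the chow baseline.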